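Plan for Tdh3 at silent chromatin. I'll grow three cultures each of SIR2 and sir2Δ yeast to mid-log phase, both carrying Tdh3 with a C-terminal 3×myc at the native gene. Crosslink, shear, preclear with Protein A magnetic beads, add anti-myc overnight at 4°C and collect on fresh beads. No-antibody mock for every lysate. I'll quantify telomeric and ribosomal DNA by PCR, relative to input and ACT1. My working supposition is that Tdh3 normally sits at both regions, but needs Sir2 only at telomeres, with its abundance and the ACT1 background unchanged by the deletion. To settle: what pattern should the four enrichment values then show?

Each value compares recovery of a target with recovery of ACT1, so the concern is anything besides Tdh3 binding that changes this ratio.

The tag is present in both strains, but a binding defect would not cancel, since it could erase enrichment in both. However, a short terminal epitope at native expression would have to largely abolish recruitment or alter its Sir2 dependence to change the pattern. Nothing here suggests that, and partial impairment would mainly reduce the signals.

Deleting SIR2 can change ribosomal DNA copy number, but each lysate's own input contains the same altered number, so recovery is still measured per copy. The deletion also opens silent chromatin, which could alter shearing and nonspecific recovery locally in a way that ACT1 would not correct. Input and the matched mocks cover much of this, and the remainder is more likely to shift values modestly than to replace a lost binding signal.

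Under the supposition, three values should be high and one low. In SIR2 cells, both telomeric and ribosomal DNA should be enriched above ACT1 and the mock. In sir2Δ cells, telomeric enrichment should fall to background, about 1 relative to ACT1, while ribosomal DNA enrichment should stay near its wild-type level.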